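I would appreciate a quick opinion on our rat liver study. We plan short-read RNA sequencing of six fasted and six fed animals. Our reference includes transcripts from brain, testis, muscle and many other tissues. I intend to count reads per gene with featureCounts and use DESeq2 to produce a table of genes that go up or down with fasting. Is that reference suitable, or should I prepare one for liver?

Gene counts arise by assigning each aligned fragment to the gene whose exons it overlaps, giving one total per gene per animal. The total does not specify which isoform supplied the fragment.

Unexpressed isoforms become a concern in a splicing search with a tool such as rMATS, which turns them into candidate events and can call structures that are absent from the tissue. Your table involves no splicing events and makes no claim that any particular isoform exists, so the standard workflow is right.

Align all twelve libraries to the same genome build. Run featureCounts on exons grouped by gene ID, with strandedness and pairing set to match the libraries. Check assignment rates and sample clustering, and remove genes with almost no reads. Give DESeq2 the raw counts, with feeding state and any batch in the design. Report log2 fold changes and adjusted P values at a threshold chosen beforehand.

Skip the liver-specific file and go ahead with the full reference.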